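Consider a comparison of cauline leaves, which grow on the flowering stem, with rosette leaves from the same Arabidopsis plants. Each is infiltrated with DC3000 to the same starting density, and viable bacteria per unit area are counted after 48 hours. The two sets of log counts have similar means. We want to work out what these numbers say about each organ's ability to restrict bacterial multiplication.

Model the final log count as G − R(1 − s), where G is the unrestricted level, R is resistance, and s is the fraction suppressed. With G and s shared, the gap between organs has size |ΔR|(1 − s).

As s approaches one, the gap vanishes whatever ΔR is. Coronatine probably raises s by dampening salicylic acid defenses.

Therefore, infiltrate an existing coronatine-deficient mutant alongside wild type and test the organ × strain interaction. A gap appearing only with the mutant indicates concealed resistance. Evidence from leaf ages is mixed, so verify this extension with a pilot.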